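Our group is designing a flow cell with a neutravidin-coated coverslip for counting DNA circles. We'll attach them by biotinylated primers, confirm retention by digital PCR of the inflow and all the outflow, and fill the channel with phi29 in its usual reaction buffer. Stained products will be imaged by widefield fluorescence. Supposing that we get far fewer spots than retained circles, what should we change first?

People will suggest that flow is stripping off the circles, but your outflow measurement accounts for those. That leaves the fact that you are growing very long molecules against a wall and detecting them by peak brightness. If they settle along the wall instead of coiling, their signal is diluted, and molecules that are present go unrecorded.

On streptavidin slides, the usual buffer produces this kind of faint, irregular product, probably through adsorption of the growing DNA. Your coating is similar enough to raise the suspicion, though it needs testing. If it holds, you could end up rebuilding a flow cell that captures perfectly well.

I would change the amplification mix first. On those slides, 15% PEG 4000 brings the yield to about one bright, round spot per captured circle, whereas compaction oligonucleotides fall far short. Because the best level is known for only one slide type, run channels with 0, 10, 15 and 20% PEG for two hours at 37 °C. If spreading is responsible, spots should become brighter, rounder and more numerous. Keep the concentration that does best on those measures, and check that its total approaches the number of circles retained.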